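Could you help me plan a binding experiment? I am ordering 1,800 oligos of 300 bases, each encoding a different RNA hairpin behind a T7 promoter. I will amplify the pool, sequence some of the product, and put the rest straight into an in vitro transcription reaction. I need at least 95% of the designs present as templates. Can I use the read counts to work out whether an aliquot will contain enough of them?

Yes, use those counts. Amplicon frequencies overstate recovery when a pool is cloned and then picked as colonies, because cloning makes the designs less even. Your PCR product goes directly into transcription, so the DNA you sequence is the DNA you sample.

Convert the aliquot's mass to a number of molecules, N. A design with read fraction p is present with probability 1 − (1 − p)^N. Average this over all 1,800 designs, giving undetected ones zero. If the average reaches 95%, go ahead and transcribe that aliquot.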